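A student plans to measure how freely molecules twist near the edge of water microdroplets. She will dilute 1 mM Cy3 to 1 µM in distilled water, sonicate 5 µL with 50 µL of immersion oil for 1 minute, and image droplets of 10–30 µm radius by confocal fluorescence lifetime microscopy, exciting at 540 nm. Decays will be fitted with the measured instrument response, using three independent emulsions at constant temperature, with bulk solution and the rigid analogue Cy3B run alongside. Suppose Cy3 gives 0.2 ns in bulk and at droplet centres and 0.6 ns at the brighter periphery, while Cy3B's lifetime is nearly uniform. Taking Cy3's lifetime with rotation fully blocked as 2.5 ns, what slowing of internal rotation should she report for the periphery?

The measured decay rate is the sum of the twisting rate and all other decay rates. The blocked lifetime puts those other rates at 1/2.5, or 0.40 per ns. Twisting therefore proceeds at 1/0.2 − 0.40 = 4.6 per ns in bulk and at droplet centres, and at 1/0.6 − 0.40 = 1.27 per ns at the periphery.

If this calculation misled despite good controls, something other than the interfacial environment would have to lengthen Cy3's lifetime while sparing Cy3B. The bright rim suggests crowding, since associated Cy3 molecules might hinder one another in a way that an already rigid dye would not reveal. The supply of dye limits this, however. A 1 µM solution contains about 600 molecules per cubic micrometre. Even if all of them adsorbed, droplets of 10–30 µm radius would carry roughly 2,000–6,000 per square micrometre, spaced 13–22 nm apart. That is around one percent of a monolayer or less, well beyond contact and the roughly 5 nm range of efficient energy transfer. Transfer between identical dyes does not itself lengthen the lifetime, and aggregates are usually dim. Crowding is therefore unlikely, and the higher quantum yield of hindered Cy3 already helps to explain the brightness.

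Another candidate is a change in radiative rate near the higher-index oil. This affects only part of the 0.40 per ns term, against an observed change of 3.3 per ns, and Cy3B's uniform lifetime confirms that it is small.

She should report that internal rotation is about 3.6-fold slower at the periphery, falling from 4.6 to about 1.3 per ns. This corresponds to a twisting time rising from 0.22 to 0.79 ns, as an effective value for the dye sampled in that region.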